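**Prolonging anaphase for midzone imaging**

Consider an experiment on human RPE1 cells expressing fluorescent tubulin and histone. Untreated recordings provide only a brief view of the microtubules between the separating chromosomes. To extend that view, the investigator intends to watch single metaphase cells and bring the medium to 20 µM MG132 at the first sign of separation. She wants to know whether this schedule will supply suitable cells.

Movies of arrested anaphase arise when the proteasome stops after securin destruction has freed the sisters but before cyclin B is exhausted. The correct moment for addition thus depends on how quickly the cells respond. Drosophila S2 cells respond slowly, so they must be dosed as a metaphase cohort, from which those entering anaphase about 30–60 minutes later are selected.

This experiment uses RPE1 cells, in which addition at onset is early enough. The investigator should proceed as planned. She should have the drug ready, observe closely, and add it immediately on separation, because a delay of even 1–2 minutes misses the opportunity. The drug then stays in the dish.

Arrest is recognised by separated chromatids that remain condensed, without nuclear reformation, well beyond the time of exit in controls. Each chromatid mass may eventually organise its own spindle, so midzone measurements must come from frames preceding any reorganisation. Since Cdk1 activity persists, untreated anaphases remain the reference for normal midzone behaviour.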